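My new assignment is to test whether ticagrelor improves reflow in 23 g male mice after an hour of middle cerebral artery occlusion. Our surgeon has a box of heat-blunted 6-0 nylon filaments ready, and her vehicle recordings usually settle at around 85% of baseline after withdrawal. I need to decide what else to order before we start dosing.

I need fibrillar aggregometry collagen. Bare nylon blocks mainly mechanically, and our spontaneous recovery leaves only about fifteen percentage points for ticagrelor to improve, so a real benefit could be missed. I will repeatedly dip the blunted, disinfected filaments in a 1 mg/ml suspension and air-dry them, confirming about 5 µg each by batch weighing. Collagen activates platelets and should limit recovery to roughly a third of baseline. That estimate is tentative, so before dosing I will confirm a lasting deficit against bare filaments of the same diameter in vehicle mice.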